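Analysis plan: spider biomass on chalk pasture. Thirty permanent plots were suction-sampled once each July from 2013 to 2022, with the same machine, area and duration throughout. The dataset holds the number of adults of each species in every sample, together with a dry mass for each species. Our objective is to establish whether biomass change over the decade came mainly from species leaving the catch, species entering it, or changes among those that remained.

Sampling noise will be estimated inside each plot-year. We will not subtract a baseline made by reshuffling pooled years, because preserving annual totals reproduces any uniform decline and leaves an expected excess of zero.

1. For a sample of N spiders, we will draw k from Poisson(N/2), repeating any draw that leaves a half empty. We will assign k random individuals, without replacement, to A and the remainder to B.

2. A will be partitioned against B, and B against A, to provide lag-zero controls. Loss is minus the biomass of species unique to the first sample, gain is the biomass of those unique to the second, and the remaining change belongs to shared species.

3. Between-year partitions will reuse these halves, pairing A with A and B with B. This match is essential because halves miss more species than whole samples. Biomass will be reported per half-sample.

4. Starting years will be 2013 to 2017, each compared with all later years. Lags represented by fewer than two year pairs will be dropped, and other starting windows will be checked.

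5. Each component will be regressed on lag, controls included, with random effects for plot, starting year and comparison year. Heavy-tailed residuals will prompt the transformation sign(x)√|x|. Inference will rest on departures from lag zero.

6. To avoid pseudoreplication, we will fit 1,000 random subsets of comparisons, each using any plot-year only once, and report the median with the 2.5th and 97.5th percentiles.

We will refit without controls to see whether they alone create the trend, and again without species found in under 10% or 30% of plots. Controls and coverage, approximately 1 − singletons/N, will be plotted by calendar year.

Artificial halves have had little validation and may understate noise for clumped spiders, so any field duplicates will be compared with them. Weather effects on catchability remain unmeasured, and losses will not be described as extinctions.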